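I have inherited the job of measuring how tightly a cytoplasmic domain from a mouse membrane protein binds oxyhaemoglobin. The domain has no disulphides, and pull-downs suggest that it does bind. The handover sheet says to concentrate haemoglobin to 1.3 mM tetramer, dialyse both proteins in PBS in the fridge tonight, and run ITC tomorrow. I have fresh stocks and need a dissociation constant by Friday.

Tonight's step worries me. Oxyhaemoglobin that concentrated can stop binding after a night in plain buffer, even refrigerated, probably through oxidative damage. I couldn't trust a flat trace, and adding reductant tomorrow might be too late. I'll put fresh β-mercaptoethanol into the dialysis from the start, at 1 mM (70 μL per litre), and subtract a haemoglobin-into-dialysate run. Since this precaution has only narrow support, I'll cross-check by gel-filtering fresh aliquots and promptly titrating 700 μM domain into 30 μM haemoglobin, with its own blank.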